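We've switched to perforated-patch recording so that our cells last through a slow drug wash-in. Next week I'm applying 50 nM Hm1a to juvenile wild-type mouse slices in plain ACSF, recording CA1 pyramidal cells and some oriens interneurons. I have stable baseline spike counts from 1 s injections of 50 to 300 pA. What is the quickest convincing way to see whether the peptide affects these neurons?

Test their response to single synaptic shocks. A perforated patch still injects current at the soma, so long-step spike counts can stay unchanged despite a real drug effect.

Hold each cell near −60 mV and set Schaffer collateral stimulation so that roughly half of ten shocks at 1 Hz trigger a spike. Wash in Hm1a, repeat at the identical strength, and compare the group's probability change with time-matched vehicle. Near threshold, a small boost turns misses into spikes. Keep your plain ACSF, and expect increases in both pyramidal cells and oriens interneurons with inhibition left intact.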